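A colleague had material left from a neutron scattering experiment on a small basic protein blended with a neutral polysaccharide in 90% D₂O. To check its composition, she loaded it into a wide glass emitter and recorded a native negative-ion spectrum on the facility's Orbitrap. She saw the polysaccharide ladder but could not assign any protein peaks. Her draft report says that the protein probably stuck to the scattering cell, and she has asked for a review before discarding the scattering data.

Keep the scattering data, because this spectrum cannot show that protein was lost. D₂O itself can nearly abolish a protein's negative-ion signal, probably by increasing sodium adduction until the intensity is divided among many tiny peaks. Neutral polysaccharides, like RNA and extremely acidic proteins, are largely spared, so the healthy ladder offers no reassurance. The essential missing control is the same blend in H₂O.

1. From common stocks, prepare the blend in H₂O and in about 10, 25, 50 and 90% D₂O. Hold concentrations and emitter size constant.
2. Acquire both polarities from each emitter without retuning, and replicate every condition.
3. For each component and polarity, divide the strongest peak's signal-to-noise in H₂O by its value in D₂O. If the peak vanishes, use the detection limit to report a lower bound.
4. Count sodium adducts, which lie about 22/z apart for charge z, or 21/z when sodium replaces deuterium. Isotope broadening can explain a modest loss, around twofold. A much steeper loss in negative mode, accompanied by growing adduction, points to suppression by the solvent.
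5. Respray the leftover material through an emitter with an opening near 1 µm. Also try ammonium acetate and in-source activation around 100 V, adjusted for this instrument. Activation can break complexes, and recovery will probably be incomplete.

Desalting cannot replace these controls, since desalted samples remain vulnerable. Adding NaCl to an H₂O sample is not a reliable imitation either.

The report should compare both solvents and polarities, and base any claim of protein loss on an independent concentration measurement. The effect is documented for few analytes, mostly in unbuffered water, and its mechanism is unsettled. Her own series will show whether it applies here, but she should not use it to convert peak heights into amounts.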